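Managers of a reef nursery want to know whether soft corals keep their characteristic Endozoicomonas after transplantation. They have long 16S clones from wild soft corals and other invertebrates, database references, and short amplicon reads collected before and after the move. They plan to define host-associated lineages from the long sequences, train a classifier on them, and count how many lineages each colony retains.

A retention count inherits its units from the training tree, whose tips are single gene copies. Because one Endozoicomonas cell can contain divergent 16S copies, it can receive several lineage labels. Missing one copy after transplantation then looks like losing a symbiont.

It follows that labels must come from one copy type. Align the long sequences against copies from finished genomes, find within-strain differences that repeat across strains, and use them to type clones and database records alike. Keep the leading reference type and omit uncertain sequences. Perhaps a third will drop out, so check each host's share and handle a substantial second type independently.

Labels should also withstand a change of inference method, which can alter roughly two-thirds of splits even within one type. Therefore realign with outgroups, build parsimony, likelihood, and Bayesian trees, and train a naive Bayesian classifier only on their strict consensus clades.

The short reads sample copies too. Remove other types, flag reads that miss the diagnostic sites, and classify at 80% confidence. Then compare each colony's clades before and after, remembering that an unassigned read may simply be uninformative.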